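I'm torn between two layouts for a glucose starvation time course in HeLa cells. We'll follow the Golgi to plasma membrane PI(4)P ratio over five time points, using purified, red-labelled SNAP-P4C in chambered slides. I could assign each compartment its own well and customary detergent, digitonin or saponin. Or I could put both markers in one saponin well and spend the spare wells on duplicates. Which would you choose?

The choice turns on whether a precaution developed for one detection method applies to another. Sharing a target doesn't mean sharing weaknesses, and an unnecessary precaution can make a measurement worse by separating things that are best measured together.

Those customary detergents come from antibody staining, where each reveals mainly one pool. In your first layout, any difference in cell density or handling between paired wells would enter the ratio, and might look like a transient response to starvation.

Take the second layout. Recombinant P4C shows the Golgi along with the plasma membrane and endosomes in saponin, an observation that still lacks an explanation. At each time point, fix for 20 minutes in warm 4% paraformaldehyde with 0.2% glutaraldehyde. Quench, then stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA, before washing cold and post-fixing. Calculate the background-subtracted ratio cell by cell. It is only a relative index, so give one spare well 100 nM PI4KIIIβ-IN-10 for 30 minutes, which should lower it.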